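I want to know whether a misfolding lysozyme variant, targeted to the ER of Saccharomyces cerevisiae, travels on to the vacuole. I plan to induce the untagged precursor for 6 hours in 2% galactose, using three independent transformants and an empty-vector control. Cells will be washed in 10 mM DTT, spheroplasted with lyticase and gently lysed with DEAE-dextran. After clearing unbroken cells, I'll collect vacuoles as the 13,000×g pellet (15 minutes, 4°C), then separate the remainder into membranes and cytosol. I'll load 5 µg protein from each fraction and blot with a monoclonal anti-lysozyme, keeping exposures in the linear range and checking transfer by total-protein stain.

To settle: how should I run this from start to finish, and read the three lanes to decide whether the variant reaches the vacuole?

I first need to ask what sediments at 13,000×g. Yeast vacuoles do, but so does much of the ER, along with nuclei, mitochondria and large aggregates. A misfolded protein that never left the ER would therefore give a strong band in the supposed vacuole lane. Since ER retention is the main alternative, this could account for the whole signal, and neither empty vector nor linear exposures would reveal it.

I also worry about the reverse error. Misfolded lysozyme that reaches a normal vacuole may be digested within tens of minutes, roughly speaking, so efficient delivery could leave almost no band.

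I would therefore induce for six hours in matched PEP4 and pep4Δ strains, ideally also deleting PRB1 in the latter, after growth in raffinose. I would keep the transformants, empty vector, DTT wash, spheroplasting and DEAE-dextran lysis, add protease inhibitors and save some total lysate. Then I would replace the pelleting step with flotation: place the lysate in buffered 15% Ficoll with sorbitol, overlay with 8%, 4% and 0%, spin at about 110,000×g for 90 minutes at 4°C, and collect the 0/4% interface. The bottom layer can be diluted and spun at 100,000×g to give membranes and cytosol.

I would blot for lysozyme, Vph1 and CPY for vacuoles, Kar2 and Sec61 for ER, and Pgk1 for cytosol. Equal 5 µg loads overrepresent protein-poor vacuoles, so I would also calculate recovery per fraction. Proteinase K with and without detergent would test whether the floated lysozyme is enclosed.

The original three lanes cannot settle delivery. With flotation, I would conclude that the variant arrives if protected lysozyme enriches with vacuolar markers beyond ER contamination and increases in pep4Δ. Membrane signal tracking ER markers suggests retention, while cytosolic signal suggests leakage, failed import or retrotranslocation. An empty vacuole lane argues against delivery only in the protease-deficient strain with good CPY recovery.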